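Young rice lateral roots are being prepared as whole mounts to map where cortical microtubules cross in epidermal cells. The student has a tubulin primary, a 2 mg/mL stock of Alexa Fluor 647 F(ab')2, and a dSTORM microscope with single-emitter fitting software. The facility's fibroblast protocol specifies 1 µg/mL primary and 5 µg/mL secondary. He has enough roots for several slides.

The usual choice would be to follow the fibroblast recipe, but in roots that much secondary can leave no recognizable filaments.

**Why might the recipe fail here?**

The wall forces illumination deeper than TIRF, adding glow from unfocused dye to the tissue's autofluorescence. Some dyes are always on, so densely stained bundles also yield overlapping spots that the software misplaces.

**What should he change?**

He should leave the primary at 1 µg/mL and cut the secondary to 0.04 µg/mL, a 1:50,000 dilution, incubating for three hours at 37°C. His spare slides should receive 0.02, 0.1 and 0.4 µg/mL. This starting point rests on limited Arabidopsis evidence, and experience elsewhere is mixed, so the series is his test of whether it suits rice.

**How does he pick among the slides?**

He takes the best localization precision, calculated with background noise included, among slides with unbroken filaments. Haze and overlapping blinks mean he should dilute further. Isolated blinks along interrupted filaments mean he has diluted too far or damaged the microtubules.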